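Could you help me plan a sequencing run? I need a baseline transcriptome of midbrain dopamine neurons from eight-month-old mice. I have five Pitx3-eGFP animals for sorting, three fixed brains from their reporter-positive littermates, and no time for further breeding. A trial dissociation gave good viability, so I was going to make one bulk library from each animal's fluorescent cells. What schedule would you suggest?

Switch to single-cell libraries, so that expression can confirm identity before you pool anything. Your reporter also lights up Dat-low neurons, and roughly half of those are not dopaminergic. Be prepared for Dat-low cells to fill half the sort or more despite being nearer a tenth in tissue. That estimate is tentative, so your fixed brains are valuable.

Section those first. Count cells for GFP, TH and Slc6a3 (Dat) from the midline to the lateral edge, along the whole midbrain.

Next, index-sort live, nucleated GFP-positive singlets from the five mice and sequence them. Combine counts within each mouse only from clusters positive for Th, Slc18a2 and Slc6a3. Report this as a classical dopamine baseline, with Th-positive, Dat-low clusters shown separately. Exclude Th-negative clusters marked by Nxph4 and Slc17a6 or by Gad2 and Slc32a1.

Last, compute each group's relative recovery, [s/(1−s)]/[t/(1−t)], from its share of sorted cells, s, and of labelled cells in sections, t. Quote abundances from the sections. If very few classical neurons survive, consider sequencing nuclei and repeat the comparison.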